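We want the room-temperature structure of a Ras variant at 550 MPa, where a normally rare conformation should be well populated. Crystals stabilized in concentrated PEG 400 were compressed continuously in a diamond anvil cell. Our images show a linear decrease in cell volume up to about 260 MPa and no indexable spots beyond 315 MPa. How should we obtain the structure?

The usual approach is to ramp up and equilibrate at the target, but by then the lattice order may be lost.

Bragg intensity depends on the structure factor averaged over unit cells. If a fraction f switches randomly from conformer A to B, then

I ∝ |(1 − f)F_A + fF_B|².

Scattering proportional to f(1 − f)|F_A − F_B|² becomes diffuse. Mismatched neighbors also strain their contacts, destroying long-range order. Good diffraction therefore requires molecules to switch together. If that cooperative change is slow, as proposed, a continuous ramp outruns it.

This argues for waiting while the lattice is still intact. Where and how long to wait rest on limited experience:

1. Take a fresh crystal to about two-thirds of the failure pressure: ⅔ × 315 = 210 MPa, within the linear range.
2. Leave it there for 12–16 hours, even if diffraction weakens.
3. Remeasure the pressure, rise to 550 MPa, and collect when pressure and cell are steady.

Sharp spots together with a break in the volume–pressure plot indicate an ordered crossing.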